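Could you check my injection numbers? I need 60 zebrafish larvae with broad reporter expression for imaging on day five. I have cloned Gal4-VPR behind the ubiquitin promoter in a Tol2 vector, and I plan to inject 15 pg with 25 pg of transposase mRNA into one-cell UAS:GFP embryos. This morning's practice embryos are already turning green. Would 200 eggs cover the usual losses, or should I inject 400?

Change the driver before scaling up. Expressed ubiquitously through Tol2, that dose of Gal4-VPR should leave essentially no survivors by day five, however many eggs you inject. Most embryos tolerate QF-VPR, which shares the activation domain, so Gal4's DNA-binding domain is implicated.

Switch to QF-VPR with a QUAS reporter. Because high doses are still toxic, pilot 1, 3, 7.5 and 15 pg with transposase, scoring through day five. Divide 60 by the fraction of injected embryos that end up healthy and broadly green, then add a margin.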